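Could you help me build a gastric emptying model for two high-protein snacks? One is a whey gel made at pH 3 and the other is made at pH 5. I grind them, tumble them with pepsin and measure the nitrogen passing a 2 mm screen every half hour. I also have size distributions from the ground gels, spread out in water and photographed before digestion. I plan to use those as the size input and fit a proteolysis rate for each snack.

Before fitting anything, get new size inputs by photographing undisturbed digesta. At each time, ease a spare tube into a broad dish and shoot it immediately in its own liquid, with nothing added.

Your existing distributions describe loose fragments, but the screen catches whole clumps. Ground pH 3 whey gel is tacky and can stay stuck together through tumbling, whereas a pH 5 grind of the same fineness goes through. Your model would mistake that delay for slow proteolysis.

Rock the dish to identify pieces that move as a unit, and outline each unit with watershed splitting disabled. Convert areas using d = 2√(area/π). Give the model the area fraction in objects wider than 2 mm. Only afterwards should you disperse and rephotograph the sample to get fragment sizes.

Constrain proteolysis separately with free amino groups, and log pH, since the pH 5 gel can raise it and slow pepsin. A late increase in passage may just be clumps parting.

Support for this approach is limited, so check that the oversize fraction tracks retained nitrogen. Your fitted rates may also change under stronger mixing.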